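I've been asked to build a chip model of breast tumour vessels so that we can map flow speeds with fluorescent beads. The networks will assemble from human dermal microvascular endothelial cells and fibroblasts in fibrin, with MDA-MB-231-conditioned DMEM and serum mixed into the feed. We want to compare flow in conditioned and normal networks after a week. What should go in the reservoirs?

My instinct is a 1:1 mix, but beads need open vessels. With HCT116 medium, umbilical vein endothelial networks become grossly misshapen and hard to perfuse at one-half or above, though that is a qualitative judgement. One-third widens them while preserving flow. The limit for my cells is unknown, so one-third is only my opening guess.

I'll seed a few chips each with none, one-third and one-half, adding it from 48 hours, and include one-half cell-free DMEM with serum. On day seven I'll measure diameters and see where dextran goes. If untreated chips perfuse and one-third doesn't, I'll go lower. If untreated chips perfuse and the cell-free control doesn't, I'll try conditioning in endothelial medium.

Why would a stronger mix spoil flow? Probably because tumour-secreted factors keep the vessels sprouting and widening, although serum, spent DMEM or diluted endothelial medium could also be to blame.

I'll do the bead mapping at whichever fraction visibly remodels the vessels and still lets dextran through consistently.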